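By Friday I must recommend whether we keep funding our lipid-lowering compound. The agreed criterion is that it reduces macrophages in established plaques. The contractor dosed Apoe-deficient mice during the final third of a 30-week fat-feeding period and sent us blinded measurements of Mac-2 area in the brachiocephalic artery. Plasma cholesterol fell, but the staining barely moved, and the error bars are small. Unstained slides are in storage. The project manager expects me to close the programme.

Closing it would assume that flat Mac-2 means flat macrophage content, and I cannot assume that. Mac-2, or galectin-3, can miss most macrophages in old, untreated plaques. Statins and cholesterol withdrawal increase the proportion it detects. If our compound doubled that proportion while halving the macrophages, I would be looking at just this spreadsheet. Blinding and precision offer no protection against that. I don't know whether our compound behaves this way, but the stored slides can tell me.

I will order CD68, galectin-3 and a nuclear stain on three to five sections per mouse, scored over the full plaque. The funding criterion should be judged on CD68. Separately, I want each mouse's f, meaning double-positive cells over all CD68-positive cells. Multiplying the dosed-to-vehicle Mac-2 ratio by f(vehicle)/f(dosed) should land near the CD68 ratio. I will also request smooth muscle actin overlap, since muscle cells can acquire CD68.

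Friday's recommendation is to defer. If CD68 falls, the compound passes, and if CD68 is convincingly unchanged, we have grounds to stop.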